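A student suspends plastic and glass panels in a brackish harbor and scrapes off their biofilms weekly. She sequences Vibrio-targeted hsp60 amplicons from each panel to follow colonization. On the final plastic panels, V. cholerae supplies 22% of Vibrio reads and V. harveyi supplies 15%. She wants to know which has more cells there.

The usual approach ranks species by reads, wrongly assuming equal yields per cell.

Which way is the error likely to run? V. cholerae, like V. vulnificus, is probably inflated, roughly twofold at this share, so V. harveyi could lead.

Why might that happen? Both inflated species have hsp60 on both chromosomes. Primer affinity may also matter, so copy number alone cannot supply the correction.

How can she decide? Because evidence across protocols is lacking, she should process evenly mixed, counted cells of her main species, calculate e = read share / cell share, divide panel shares by e, and renormalize. Uneven mixtures test the correction.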